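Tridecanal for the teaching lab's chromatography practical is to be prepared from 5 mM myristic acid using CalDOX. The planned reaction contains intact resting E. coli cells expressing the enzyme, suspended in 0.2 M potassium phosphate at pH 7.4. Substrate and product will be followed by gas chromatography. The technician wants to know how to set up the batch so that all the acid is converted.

1. Confirm the form of the catalyst, because it decides the buffer. Purified CalDOX and LepDOX are much less active in 0.1 M sodium phosphate than in acetate or Tris at the same pH. Davies universal buffer also cuts their broad pH 6–9 range down to weak activity at pH 7. Purified preparations therefore get Tris–HCl at pH 7 for ordinary assays and separate acetate, Tris and glycine buffers for pH curves. This batch uses intact resting cells, which reach full conversion of 5 mM myristic acid in the planned phosphate buffer. No substitution is needed.

2. Make 0.2 M potassium phosphate and check that it reads pH 7.4. These conditions are workable for the cells, and complete conversion is all the practical requires.

3. Harvest the cells, wash away the growth medium and resuspend them gently in the buffer. Do not sonicate or otherwise lyse them, since success with whole cells does not establish that a lysate tolerates phosphate.

4. Add myristic acid to 5 mM and mix thoroughly. The fatty acid dissolves poorly in water, so even dispersal helps both the reaction and representative sampling. Take a starting sample for comparison with later ones.

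5. Shake the suspension with ample air space above it. The enzyme consumes oxygen, which has to be replenished as the reaction proceeds.

6. Withdraw well-mixed samples at intervals, extract them and measure both myristic acid and tridecanal against standards. Following both compounds shows that the acid is disappearing and that the wanted aldehyde is forming.

7. Record the preparation as a whole-cell conversion, so that the next reader knows which catalyst the recipe is for. Extract the batch once the acid is consumed, and keep 0.2 M potassium phosphate at pH 7.4 as the buffer for this practical.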